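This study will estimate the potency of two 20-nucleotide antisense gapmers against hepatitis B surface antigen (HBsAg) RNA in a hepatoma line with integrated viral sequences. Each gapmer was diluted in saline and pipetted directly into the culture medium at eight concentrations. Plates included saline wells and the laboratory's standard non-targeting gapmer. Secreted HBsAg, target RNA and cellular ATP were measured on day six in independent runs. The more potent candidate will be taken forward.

Saline wells will serve as the baseline. A carrier-matched baseline becomes necessary when short DNA is delivered in branched polyethylenimine, since that complex can depress secreted HBsAg independently of sequence. These gapmers entered by free uptake, so no such complex was present and the standard analysis applies.

1. HBsAg concentrations will be interpolated from each plate's standard curve.
2. Percent inhibition will be calculated as 100 × (1 − treated/saline), using the mean of the saline wells on that plate.
3. Concentrations that reduce ATP below 80% of the saline value will be flagged and excluded from potency fitting.
4. A four-parameter logistic curve will be fitted for each gapmer in each run. Half-maximal concentrations will be summarized as geometric means with 95% confidence intervals, without extrapolating beyond the tested range.
5. The non-targeting gapmer will be plotted alongside as the routine check on chemistry-related effects.

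The candidate with the lower half-maximal concentration will advance, provided that it also lowers target RNA and clearly outperforms the non-targeting gapmer.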